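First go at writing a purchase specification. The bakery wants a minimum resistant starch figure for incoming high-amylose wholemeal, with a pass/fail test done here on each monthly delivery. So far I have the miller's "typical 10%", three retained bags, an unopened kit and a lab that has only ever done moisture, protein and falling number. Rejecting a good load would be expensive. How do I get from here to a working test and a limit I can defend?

Don't make 10% the minimum, since a typical value may fail half of good deliveries. I'd start with a contract lab and report results without rejecting for six months.

1. Ask the miller for the method, moisture basis and results from 10 to 20 lots. Establish what the bakery needs, testing the bread if a claim is involved, because baking changes resistant starch.
2. Agree one method, such as AOAC 2002.02, on a dry basis with fixed grinding. Check that your kit matches.
3. Send splits of your three bags to an accredited lab. Freeze portions of one as an agreed reference.
4. Check your equipment. That method needs a 37 °C shaking bath, 50 °C bath, centrifuge, spectrophotometer, stirrer, pipettes and analytical balance. For twelve deliveries a year, outsourcing may stay cheaper.
5. Practise on the kit control, then run it and all three bags in duplicate on six days. Aim for a between-day CV near 5% and agreement with the outside lab.
6. Reserve one pancreatic α-amylase lot for all labs, and run the reference with every delivery. Changing lots can halve or double a wholemeal result while the kit control passes. Before switching, run several flours with both lots and review the limit, since flours can shift unequally.
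7. Agree a minimum that meets the bakery's need and the miller's capability. Reject only below that minimum less 1.65 standard deviations of your reported result, including sampling. For example, 8.0% with an SD of 0.5 gives about 7.2%.

Write into the specification that each sample combines ten increments, split three ways for you, the miller and a referee lab, whose result with the agreed enzyme lot decides any rejection.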